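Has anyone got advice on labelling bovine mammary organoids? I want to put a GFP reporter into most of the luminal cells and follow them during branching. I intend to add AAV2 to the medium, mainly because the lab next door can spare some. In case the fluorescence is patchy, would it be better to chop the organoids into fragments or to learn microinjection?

Try another serotype before either. Both techniques improve access, which helps little if the vector transduces your cells poorly on contact.

This happens with human stem-cell-derived kidney organoids. AAV2 gives a weak signal, whereas an equal dose of AAV6 gives broad fluorescence within three days. Even when the cells grow as a flat sheet, AAV2 labels only around a tenth, against nearly all for AAV6. The capsids may use different receptors, or the stocks may differ in quality.

Whether cow mammary cells also favour AAV6 is something to find out with a small plate. Get AAV2 and AAV6 with the same GFP cassette, add the same number of vector genomes per cell to a few wells each, and keep some wells free of vector. Look at 72 hours and about a week, checking growth and survival as well as brightness. Section and co-stain for keratin 8, since a green organoid need not have green luminal cells. Run that plate first, and move to AAV6 if it clearly labels more luminal cells and the organoids stay healthy.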